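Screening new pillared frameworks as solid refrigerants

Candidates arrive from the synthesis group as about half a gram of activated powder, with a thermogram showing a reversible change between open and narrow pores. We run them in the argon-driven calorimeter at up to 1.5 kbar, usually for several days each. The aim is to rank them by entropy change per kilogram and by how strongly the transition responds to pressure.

1. Record diffraction across the transition before pressurizing, because some fresh crystals may never switch.

2. Hold separate portions at working pressure for increasing times, such as 3, 10, 24 and 48 hours, until their ambient-pressure scans stop changing. Staying under a published collapse pressure is insufficient, since gas inside the pores can cause lasting change within hours. This is known from ZIF-4 with nitrogen, so the series decides whether your candidate is affected.

3. Log exposed powder as a separate material, and pair pressure data with its own ambient scan. Use a broad window, because the peak may shrink greatly and move tens of kelvin.

4. Repeat quantitative diffraction above and below the new transition. Much of the mass may have stopped switching or become a dense polymorph, which evacuation is unlikely to restore.

5. Compute f = 1 − w(dense) − w(untransformed), with each w relative to total mass. List both ΔS(total) and ΔS(total)/f so that inactive mass is visible in the ranking. The latter is a lower bound if some inactive material escapes quantification.

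6. Use a non-penetrating fluid to rank the empty frameworks, because even the crystals that still switch may hold argon.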